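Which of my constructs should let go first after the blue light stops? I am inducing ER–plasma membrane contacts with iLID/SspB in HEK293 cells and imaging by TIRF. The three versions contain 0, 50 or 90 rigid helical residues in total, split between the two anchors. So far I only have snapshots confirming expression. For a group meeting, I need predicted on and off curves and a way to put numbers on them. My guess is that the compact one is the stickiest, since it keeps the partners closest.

The compact one should let go first. Draw the 90-residue curve rising earliest, decaying most slowly and flattening highest, with the 50-residue curve in between. Keep that order even if you scale every peak to one. Also expect larger islands with the longer spacers, without much change in contact number.

Your guess is an effective-concentration argument, which ranks these contacts backwards. Assuming equal recovery from the shared photoswitch fails too, because whole contacts take minutes to disperse, well beyond iLID's own relaxation. Extra reach might recruit more tethers across a broader patch, but that explanation has not been established.

Start by estimating the gaps. At 0.15 nm per helical residue, your inserts add about 7.5 and 13.5 nm to the dimerizer's span.

Next, choose cells with similar expression and illuminate them identically. Overexpression enlarges contacts much as a long spacer does. Brighter light mainly adds contacts, and it speeds both their formation and their recovery.

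Record a baseline, stimulate, and follow recovery at a wavelength that does not activate iLID. With no spacer and dim light, plan for half-times of a minute or two going up and several minutes coming down. Keep recording until you can see that the plateau holds, and restimulate only once baseline has returned.

Make masks from the plasma membrane partner, because ER structures can pass for puncta. Use top-hat filtering followed by Otsu thresholding, and discard intracellular spots that were already there. Measure area fraction, mean size and density. Raw TIRF brightness is misleading because it also varies with gap width.

Finally, fit the rising area fraction with A(t) = A₀ + ΔA(1 − exp(−k_on·t)) and the decline with A(t) = P + (A_peak − P)exp(−k_off·t), letting P float. Quote each half-time, ln2/k, and the residual fraction, (P − A₀)/(A_peak − A₀).

Label your sketch as qualitative. Few rigid lengths have been characterized, so your own movies must supply the size of the differences.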